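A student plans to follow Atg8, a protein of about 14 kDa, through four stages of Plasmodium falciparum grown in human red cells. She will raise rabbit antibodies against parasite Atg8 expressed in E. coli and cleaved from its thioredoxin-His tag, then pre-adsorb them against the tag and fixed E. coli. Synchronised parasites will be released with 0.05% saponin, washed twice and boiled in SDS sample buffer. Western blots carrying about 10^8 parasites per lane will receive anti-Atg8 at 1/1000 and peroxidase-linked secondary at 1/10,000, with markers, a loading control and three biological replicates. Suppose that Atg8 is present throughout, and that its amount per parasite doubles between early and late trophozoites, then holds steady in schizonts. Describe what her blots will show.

I'll follow a parasite through the harvest. Saponin opens the red cell and vacuole membranes, and host haemoglobin drains away, but the parasite's own membrane stays largely intact. It then spends roughly half an hour without nutrients during the washes. Could starvation consume its Atg8? Erasing a doubling would require late stages to lose about half their supply while early ones kept theirs. That seems unlikely during brief washes, especially cold ones. Movement onto membranes wouldn't change the total, because boiling SDS recovers both pools and stops turnover.

Next I wonder whether the antibody could be seeing something else. Pre-adsorption removes antibodies against the tag and bacteria, but leaves any that cross-react with red cell or parasite proteins. An impostor would have to run near 14 kDa and rival the true signal. Residual globin is about that size, and haem can react with peroxidase substrates, but washing removes most host haemoglobin and boiling separates most haem from globin. The rabbit was also immunised with recombinant protein containing no red cell material. I expect Atg8 to dominate, which uninfected red cells and pre-immune serum would help confirm.

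Meanwhile, the parasite has been growing considerably between harvests. Equal parasite numbers therefore put more protein in the later lanes, and a housekeeping band will probably strengthen too. Dividing by that band could hide the doubling, but her loading by parasite count already gives the comparison she wants.

I expect a band near 14 kDa at all four stages. Within the linear range of detection, early trophozoites, late trophozoites and schizonts should give intensities of about 1:2:2 per parasite. Rings will also show the band, although the supposition doesn't fix its strength. Free and lipidated Atg8 may run together, so a single band won't establish which form is present.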